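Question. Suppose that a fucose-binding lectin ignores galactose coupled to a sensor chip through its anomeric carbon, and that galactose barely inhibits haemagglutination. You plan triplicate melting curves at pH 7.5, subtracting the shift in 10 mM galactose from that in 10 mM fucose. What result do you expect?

Model answer. The control rests on two tests that each see only part of the system. If their omissions overlap, they agree even when wrong. Likewise, separate X-ray readings of a leaf can match, possibly because all require metal-rich spots and miss the dilute tissue.

Here the chip misses pockets that bury the anomeric hydroxyl, while inhibition misses sites that hold no red-cell ligand. If galactose occupies such a site and stabilises the protein, the subtraction should understate fucose's effect, perhaps erasing it.

A separate pocket for free sugar escapes both assays, and can bind as tightly as the fucose site. With a Kd near 1 mM, it would be about 90% full. Before subtracting, measure binding by calorimetry, titrating 50 µM lectin with 20–50 mM candidate sugars, and choose a control that gives flat titrations at two temperatures.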